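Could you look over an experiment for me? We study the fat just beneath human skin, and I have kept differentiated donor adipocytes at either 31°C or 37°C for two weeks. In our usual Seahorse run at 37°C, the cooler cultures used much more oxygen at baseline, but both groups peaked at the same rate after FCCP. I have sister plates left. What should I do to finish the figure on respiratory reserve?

Use those plates to assay both groups at 31°C and at 37°C. In cool-adapted mouse adipocytes, raised basal respiration shows at either temperature, but a higher FCCP maximum evident at 31°C can vanish at 37°C. Your matching peaks therefore establish neither unchanged capacity nor reserve lost through adaptation. Whether human cells behave this way needs testing.

Subtract the rotenone/antimycin rate, normalize to DNA, and compare maxima within each assay temperature. An advantage seen only at 31°C points to masking by the warmer run. Hold the reserve figure until you know.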